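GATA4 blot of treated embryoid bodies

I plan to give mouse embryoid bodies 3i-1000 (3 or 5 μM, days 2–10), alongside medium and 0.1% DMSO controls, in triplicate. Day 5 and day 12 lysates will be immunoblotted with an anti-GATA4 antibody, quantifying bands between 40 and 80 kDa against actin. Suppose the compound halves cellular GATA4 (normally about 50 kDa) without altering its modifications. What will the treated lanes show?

Let's imagine that the blot gives us the wrong ratio even though the medium and DMSO lanes agree and actin looks even. What could those controls have missed?

Working back from densitometry, we could have counted something other than GATA4. Our 40–80 kDa window could include a cross-reacting band, and an unchanged band as strong as control GATA4 would turn a 50% fall into 25% if we summed them. However, nothing here points to such a band, and measuring bands separately largely avoids the problem. Actin, at about 42 kDa, also lies in the window, but a separate detection channel or probing for GATA4 first deals with that.

One step earlier, we could have left nuclear GATA4 in the pellet. To distort the ratio, though, extraction would have to differ between treated and control samples. Losing the same fraction from both cancels out, and with modifications unchanged and ordinary denaturing lysis, we have little reason to expect a large difference.

Finally, altered differentiation could change actin per cell. It would have to halve to conceal this effect, which is unlikely for such an abundant protein in mixed embryoid bodies. A total protein stain would reveal it.

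So we expect the treated lanes to show GATA4 at its usual position near 50 kDa, at about half the actin-normalised intensity of the same-day controls, provided exposure is in the linear range. Any modified GATA4 bands should fall proportionally, with no new or shifted bands. Day 12 follows two days without compound, so it will show the same halving if the reduction persists.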